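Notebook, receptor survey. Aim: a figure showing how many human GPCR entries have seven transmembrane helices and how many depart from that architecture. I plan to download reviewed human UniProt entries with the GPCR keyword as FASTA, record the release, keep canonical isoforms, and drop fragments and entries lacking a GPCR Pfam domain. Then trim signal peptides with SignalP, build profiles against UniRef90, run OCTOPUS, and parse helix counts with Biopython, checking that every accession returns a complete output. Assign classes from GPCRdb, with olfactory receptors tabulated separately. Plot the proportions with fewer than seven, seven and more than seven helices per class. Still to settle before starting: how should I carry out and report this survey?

The survey depends on what a count other than seven would mean. Fragments, alternative isoforms and stray keyword matches could all produce one, but the filters largely remove them. Signal peptides can masquerade as an eighth helix, and SignalP trimming should catch most of those. Checking for complete outputs also stops failed runs from being scored as missing helices.

The harder problem is how a receptor sits in the membrane. Its helices pack against one another, sheltering polar residues that bind ligands, water and sodium. Some, notably the seventh, are kinked and only marginally hydrophobic, and can rely on their neighbours for stable insertion. OCTOPUS sees sequence profiles without that packing, so it may miss a real helix, merge two across a short loop, or count a hydrophobic stretch in a large extracellular domain.

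Meanwhile, the filters select full-length members of families defined by a seven-helix fold. True departures should therefore be very rare, and even a modest error rate would swamp them. As a rough illustration, miscounting 5% of about 800 receptors would create 40 false exceptions. Related receptors share sequence features and profiles, so errors could cluster by class, including among olfactory receptors, and look convincingly biological. A second hydrophobicity-based predictor might repeat the same mistakes.

It is very likely that the departures in the planned figure would mostly reflect prediction error. Run the pipeline with two changes. First, check every non-seven call against GPCRdb helix assignments and an experimental structure or confident structural model, classifying it as a miscount, a supported departure or unresolved. Second, label the raw proportions as OCTOPUS-predicted counts and base the architecture figure on the checked assignments, even if no exceptions remain.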